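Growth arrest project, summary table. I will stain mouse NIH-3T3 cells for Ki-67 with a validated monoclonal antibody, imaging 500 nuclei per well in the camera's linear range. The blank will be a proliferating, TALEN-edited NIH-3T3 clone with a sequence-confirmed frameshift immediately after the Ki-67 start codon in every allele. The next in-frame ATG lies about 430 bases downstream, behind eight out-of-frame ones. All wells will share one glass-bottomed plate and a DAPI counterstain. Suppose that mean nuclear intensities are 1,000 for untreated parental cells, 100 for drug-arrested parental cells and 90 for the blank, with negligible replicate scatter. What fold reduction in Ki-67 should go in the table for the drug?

Start with what contributes to a nuclear reading. Some light comes from antibody bound to Ki-67, and the rest comes from nonspecific binding, autofluorescence and the camera's offset. Subtracting the blank gives 910 divided by 10, or 91-fold, but that assumes all 90 units in the blank are background. With only 10 units left in the denominator, the assumption matters enormously.

The imaging gives little cause for worry. The camera is linear, the wells share a plate, and DAPI lets you find nuclei even when Ki-67 is faint. Five hundred nuclei and negligible scatter make the means precise, although they cannot tell you what produced the light.

Now follow Ki-67 through the blank cells. They are proliferating, so the gene is being transcribed. A ribosome starts at the usual codon, enters the wrong frame and soon stops. The message may then be destroyed, but very early stops can escape that surveillance, and ribosomes can restart downstream or slip past the first start. Eight out-of-frame ATGs should divert most of them, yet need not divert all. Starting 430 bases along removes only about 140 amino acids from a protein of roughly 3,000, so the product could still enter the nucleus and bind your antibody. Sequencing confirms the edit, but it does not prove the protein is absent.

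See how little it would take. If just 10 of the blank's units were shortened Ki-67, about one percent of normal, the true background would be 80 and the reduction would be 920 divided by 20, or 46-fold. If background were 50, it would be 19-fold. With no background at all, it would be 10-fold. Your three numbers cannot distinguish these cases.

Enter "at least 10-fold", with a footnote giving the raw means and noting that the blank may retain some Ki-67. I am confident in that lower bound. Residual protein is a risk rather than a finding, but it makes 91-fold too uncertain to report as the measured reduction.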